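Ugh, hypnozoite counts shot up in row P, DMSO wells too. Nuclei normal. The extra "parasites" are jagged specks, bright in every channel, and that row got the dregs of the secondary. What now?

Those are almost certainly aggregates from the bottom of the secondary tube, and the plate is probably salvageable. Real hypnozoites are smooth and round, with parasite staining and a small DNA signal, and they don't light up every channel. Normal nuclei and affected DMSO wells both fit a staining problem.

Try reanalysing the images you already have. Reject objects that are bright in a channel where the parasite stain shouldn't appear, ideally an unused one, then add a roundness filter if needed. Go easy on size cutoffs or requiring parasite DNA, since either can lose real hypnozoites. Tune the settings on clean DMSO wells and a few from row P, then apply them to the whole plate. You're fine if row P's DMSO counts return to the usual range, the clean rows barely change and any positive controls stay near zero. Check row O too, or whichever was stained just before.

If the specks still get through, count row P by eye, blind to treatment if you can. Three gentle PBS washes and reimaging may remove loose debris, but stuck aggregates often stay, so don't risk the monolayer chasing them. Where specks obscure too much, exclude the whole row, normalise to the remaining DMSO wells and repeat any compounds that depended on it. Don't subtract an average background or normalise to the dirty controls, because the specks won't be evenly distributed.

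For the next stain, spin the secondary stock at 10,000 g or more for 5 to 10 minutes in the cold and pipette from the top. Make 15 to 20% more working solution than you need, on top of the reservoir's dead volume, so the last row never gets the dregs. You can also pass it through a low-binding 0.22 µm filter. If specks then turn up across the plate, make fresh blocking buffer and open a new vial of secondary.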